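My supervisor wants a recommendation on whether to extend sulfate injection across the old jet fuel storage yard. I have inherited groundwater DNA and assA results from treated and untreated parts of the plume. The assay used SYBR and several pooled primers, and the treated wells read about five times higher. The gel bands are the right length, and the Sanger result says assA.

Before recommending anything, I need to know what increased. Sulfate could favour organisms whose unrelated genes these primers also copy. SYBR would count those products, a gel wouldn't separate similar lengths, and Sanger sequencing could miss a crowd of individually rare sequences. The fivefold difference might therefore shrink or vanish.

I'll measure uncontaminated wells at the yard to establish background, then deep-sequence treated, untreated and background products, keeping the original primer proportions. After filtering and clustering at about 97% identity, I'll search a general nucleotide database. Candidates initially need 70% identity and coverage against known assA, followed by annotation and tree checks.

For each well I'll multiply apparent copies by target reads / total filtered reads, with and without unresolved reads as target. This is only a sensitivity check, because library preparation changes proportions. If treated wells still exceed both comparison groups, that supports greater degradation potential, and I'll seek alkylsuccinate measurements as evidence of activity. If they don't, or the target fraction is low, I'll recommend redesigned primers and retesting before we expand.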